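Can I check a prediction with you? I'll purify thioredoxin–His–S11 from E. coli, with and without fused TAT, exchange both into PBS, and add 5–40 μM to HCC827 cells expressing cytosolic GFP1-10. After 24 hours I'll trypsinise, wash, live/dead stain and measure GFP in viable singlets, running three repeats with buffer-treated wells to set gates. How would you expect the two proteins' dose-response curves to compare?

The signal needs S11 to meet GFP1-10 in the cytosol, so protein on the surface or inside endosomes won't count. Thioredoxin alone crosses membranes poorly, although a little may leak in after fluid-phase uptake at these concentrations. TAT binds cell-surface glycosaminoglycans and greatly increases endocytosis. Most of that cargo stays trapped, but a small fraction escapes, and 24 hours allows complemented GFP to accumulate and mature.

Could TAT instead be damaging membranes at 40 μM and letting protein in that way? Substantial toxicity is unlikely for a TAT fusion in this range, and your live/dead gate removes leaky cells, so I don't expect that to drive the comparison.

I'd expect the TAT curve to rise with dose and sit above the control, in both median fluorescence and percentage of GFP-positive cells. The gap may be small at 5 μM and should be clearest at 20–40 μM, probably without a plateau. The protein lacking TAT should stay near buffer background, with perhaps a slight rise at the top doses.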